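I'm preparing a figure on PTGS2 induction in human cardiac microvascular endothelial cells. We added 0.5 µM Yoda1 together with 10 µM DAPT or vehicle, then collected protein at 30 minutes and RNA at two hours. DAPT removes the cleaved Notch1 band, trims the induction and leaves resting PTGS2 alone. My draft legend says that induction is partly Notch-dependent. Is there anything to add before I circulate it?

That legend could credit Notch with an effect of weaker stimulation. DAPT at your dose can reduce calcium entry after Yoda1 by nearly a third, which might trim PTGS2 independently of Notch or γ-secretase. Neither the missing band nor the unchanged resting expression rules this out.

Evidence for the size of this effect is sparse, so measure it in parallel fura-2 wells, adding the drugs together as before. Integrate the baseline-subtracted 340/380 ratio over a fixed window including the plateau, and subtract matching controls without Yoda1. The fraction lost is 1 − (DAPT area / vehicle area). Don't deduct it from the PTGS2 loss, since the relationship may be nonlinear.

Next, repeat the calcium, blot and RNA measurements with 5 µM GI254023X, which inhibits ADAM10 and can block cleavage while leaving entry apparently intact. Add NOTCH1 knockdown to test the receptor itself. Keep your legend if these reduce induction and spare calcium. Until then, write that DAPT reduced induction and that diminished calcium entry could account for it.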